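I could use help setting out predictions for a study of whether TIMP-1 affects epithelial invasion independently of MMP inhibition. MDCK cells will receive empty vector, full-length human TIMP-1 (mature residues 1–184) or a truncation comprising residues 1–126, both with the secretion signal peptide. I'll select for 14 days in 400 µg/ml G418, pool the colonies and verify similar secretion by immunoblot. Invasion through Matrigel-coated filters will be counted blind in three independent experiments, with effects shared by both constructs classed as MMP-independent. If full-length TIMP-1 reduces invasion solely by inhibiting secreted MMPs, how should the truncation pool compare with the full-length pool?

The truncation should reduce invasion about as much as full-length TIMP-1, with both pools below empty vector.

Residues 1–126 form the N-terminal inhibitory domain, which folds independently, keeps its three disulfides and includes Cys1, which coordinates the MMP zinc. Losing the C-terminal domain weakens some interactions, notably with proMMP-9, but leaves potent inhibition of active MMPs. Your rule would therefore classify a wholly MMP-dependent effect as independent.

Add a full-length variant with impaired inhibition, such as one with an extra alanine before Cys1, and confirm its secretion and loss of activity in conditioned medium. Under your hypothesis, that pool should invade like the vector control.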